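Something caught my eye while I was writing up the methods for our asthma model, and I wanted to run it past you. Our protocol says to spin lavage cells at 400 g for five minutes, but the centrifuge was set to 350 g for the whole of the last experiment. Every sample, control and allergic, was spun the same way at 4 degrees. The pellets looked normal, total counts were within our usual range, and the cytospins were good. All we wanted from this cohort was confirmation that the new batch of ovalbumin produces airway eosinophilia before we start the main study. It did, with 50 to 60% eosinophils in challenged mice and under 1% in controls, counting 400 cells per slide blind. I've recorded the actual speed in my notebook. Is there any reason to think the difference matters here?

No, there is no reason to think it matters. Lavage cells are routinely pelleted at anywhere from about 300 to 500 g, so five minutes at 350 g is an ordinary spin. Your normal pellets, usual total counts and good cytospins show that recovery was fine, and both groups were handled identically.

Your result is also far larger than anything that change could produce. A slightly gentler spin might at most leave a few more cells in the supernatant, but it could not turn under 1% eosinophils into 50 to 60%. With 400 cells per slide counted blind, you have clear confirmation that the new ovalbumin batch produces airway eosinophilia, and there is nothing to repeat.

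In the methods, simply give the speed you used for this cohort: "Lavage cells were pelleted at 350 g for five minutes at 4 °C." Your notebook entry covers the deviation. Set the centrifuge back to 400 g so that it matches the written protocol, and go ahead with the main study.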